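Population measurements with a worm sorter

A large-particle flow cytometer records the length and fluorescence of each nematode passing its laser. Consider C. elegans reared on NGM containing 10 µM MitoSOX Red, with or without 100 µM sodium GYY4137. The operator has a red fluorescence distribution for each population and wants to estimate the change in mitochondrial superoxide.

GYY4137 can quench the probe on the plate, so even precise cytometry can show false suppression. Treat without dye, wash three times in M9, and stain both populations on identical donor-free plates. Pilot this procedure, since it is unvalidated and evidence for the interference is limited.

Test compatibility beforehand on worm-free plates and in buffer containing a superoxide source. Divide the signal from dye plus donor by that from dye plus vehicle, first subtracting each mixture's dye-free blank. A ratio below one, beyond replicate variation, makes co-exposure unreliable.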